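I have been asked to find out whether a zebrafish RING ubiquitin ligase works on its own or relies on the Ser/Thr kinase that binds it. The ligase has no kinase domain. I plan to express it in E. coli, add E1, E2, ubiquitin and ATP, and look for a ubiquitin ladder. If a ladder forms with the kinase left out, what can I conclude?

A ladder comes from the ligase together with whatever modifications it brings into the tube. Arabidopsis SINA2, which also lacks a kinase domain, leaves E. coli carrying Ser/Thr phosphate that supports much of its activity in vitro. Mine might too, so omitting the kinase cannot settle this.

I need untreated, mock-treated and lambda phosphatase-treated portions, plus one rephosphorylated by the kinase after phosphatase removal. If phospho-signal and ladder fade and then recover together, phosphate supports the activity. I will blot and assay equal amounts of all four before answering.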